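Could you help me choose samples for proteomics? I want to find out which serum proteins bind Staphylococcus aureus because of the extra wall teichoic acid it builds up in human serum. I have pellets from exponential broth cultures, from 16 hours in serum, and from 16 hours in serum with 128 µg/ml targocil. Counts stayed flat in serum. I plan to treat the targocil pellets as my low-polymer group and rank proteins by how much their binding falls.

Non-dividing S. aureus in serum can accumulate D-alanylated teichoic acid despite that targocil dose, so your ranking could miss real binders. Broth potency doesn't guarantee a block. Prepare separate serum cultures with the first-step (TarO) inhibitors tarocin A1, 64 µg/ml, and tunicamycin, 128 µg/ml, which can prevent the rise. Evidence comes from one strain background, so verify yours. Confirm unchanged viability, extract equal cell numbers, and measure polymer by alcian blue native gel and D-alanine enzymatically. Submit groups only when (inhibitor − broth)/(serum − broth) approaches zero for both readouts, and prioritize proteins affected by both drugs.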